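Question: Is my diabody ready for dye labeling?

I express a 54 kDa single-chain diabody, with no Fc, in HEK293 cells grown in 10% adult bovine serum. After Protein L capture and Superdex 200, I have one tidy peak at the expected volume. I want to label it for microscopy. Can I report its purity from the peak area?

Best answer: Not yet. Despite the binding charts, Protein L eluates can carry bovine IgG, albumin–product complexes and a roughly 50 kDa kappa species that would hide inside your peak. The evidence comes from plasma, so check your own eluate by bovine IgG ELISA. If IgG is present and your diabody does not bind Protein G, pass the neutralized eluate over that resin and keep the flow-through. Repeat size exclusion, then choose fractions using an albumin blot and silver-stained 8% nonreducing gels. On reduction, kappa dimers should fall to about 25 kDa while your diabody stays put.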